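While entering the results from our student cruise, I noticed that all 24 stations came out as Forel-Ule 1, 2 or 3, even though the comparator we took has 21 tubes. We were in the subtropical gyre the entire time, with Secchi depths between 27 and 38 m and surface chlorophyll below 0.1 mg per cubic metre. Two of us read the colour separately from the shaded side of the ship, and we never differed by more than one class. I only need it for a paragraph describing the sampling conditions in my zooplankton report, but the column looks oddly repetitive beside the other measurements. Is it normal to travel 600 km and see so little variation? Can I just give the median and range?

Yes, that's normal, and the median and range are the right summary for an ordinal scale like this. Subtropical gyres stay clear and blue over thousands of kilometres, and most of the 21 tubes are there for greener and browner coastal or inland water. Your Secchi depths and chlorophyll both fit classes 1 to 3, and agreement within one class is as good as you'd expect.

You could write: "Waters were clear and oligotrophic at all 24 stations, with a median Forel-Ule colour of [median] (range 1 to 3), Secchi depths of 27 to 38 m and surface chlorophyll below 0.1 mg per cubic metre."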